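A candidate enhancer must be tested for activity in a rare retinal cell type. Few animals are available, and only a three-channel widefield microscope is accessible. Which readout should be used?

Use a nuclear fluorescent reporter, such as H2B-GFP, scored cell by cell in retinal cryosections alongside an antibody marking the rare type. Nuclear signal is easy to assign on widefield, and 12 µm sections give many slides per eye.

- Use the three channels for reporter, cell marker and a co-delivered constitutive label, which distinguishes inactive cells from untransduced ones. In a stable transgenic, use DAPI instead.
- Inject the other eye with the promoter-only control to save animals.
- Report the fraction of transduced target cells expressing GFP, and the fraction of GFP cells that are targets, ideally across three animals.

Flat mounts are better for sparse ganglion cells because you can survey the whole population. If there is no good antibody, use RNAscope or HCR for reporter and marker transcripts.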